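## The shock alone lowers the second response in some donors

In two-stage shock-and-kill assays, the activating drug alone lowers the final readout in some donors, with no killing agent present. This happens with the PKC agonist indolactam in blood cells from people on suppressive HIV therapy. In roughly half of donors, pretreated cells release less HIV RNA on re-stimulation, and Env-targeting CD3 bispecifics add no detectable benefit in those donors.

Watch for this whenever you stimulate cells during treatment, then stimulate them again to measure what remains. Comparing the combination only with untreated cells credits the killing agent with the agonist's effect. Comparing only active and control agents, both with agonist, avoids that error but leaves you unaware that the baseline has fallen.

## What the drop means

The cause is unknown. The agonist may deplete or desensitize responsive cells, leaving too little signal to reveal real killing. Alternatively, there may be little killing to hide. Among donors without the drop, the bispecifics detectably lower the readout in some but not others.

## Four arms for every donor

A workable design splits each donor's blood mononuclear cells into replicate cultures, with antiretrovirals throughout, and gives them these pretreatments:

1. Vehicle.
2. Agonist alone (1 μM for indolactam).
3. Agonist plus an irrelevant-target bispecific (400 pM).
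4. Agonist plus active bispecifics (400 pM total).

After seven days, purify CD4 cells and re-stimulate every arm, including vehicle, with the same agonist at the same dose. Measure supernatant HIV RNA three days later. Report the active-versus-control comparison for all donors, grouped by whether the agonist alone lowered the readout.

## Check the remaining signal

In each donor, compare agonist alone with vehicle, and see whether the control bispecific arm keeps enough signal to reveal the reduction you expect. If that signal is too low or noisy, more cells or replicates are the first thing to try.

## Other agonists and schedules

The drop is established for one agonist, used for both stimulations at one dose and schedule. It may extend to other agents and regimens, and it may not be a stable donor trait, so keep the vehicle and agonist-only arms in each experiment.

When the control arm lacks enough signal, call a null result inconclusive. Otherwise, even if the agonist lowered the baseline, accept the active-versus-control result as the bispecific's added effect on inducible RNA under that regimen, without treating it as proof for or against killing.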